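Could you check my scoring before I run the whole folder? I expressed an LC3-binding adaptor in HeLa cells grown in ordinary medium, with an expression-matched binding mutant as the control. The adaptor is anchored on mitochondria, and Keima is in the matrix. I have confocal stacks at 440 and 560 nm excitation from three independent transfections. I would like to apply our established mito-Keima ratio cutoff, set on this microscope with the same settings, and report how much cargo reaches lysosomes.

Your usual cutoff is appropriate. Keima can undercount delivery when lipid droplets are forced into lysosomes, because that cargo can weaken acidification and trigger exocytosis. Your adaptor delivers mitochondria, so it imposes no such droplet load, and your cutoff was established for this very cargo.

Subtract background, segment on the summed channels, and calculate I560/I440. Apply the same cutoff to both constructs, then divide the area above it by the total Keima area in each cell. Compare the adaptor with its mutant, treating each transfection as one replicate.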